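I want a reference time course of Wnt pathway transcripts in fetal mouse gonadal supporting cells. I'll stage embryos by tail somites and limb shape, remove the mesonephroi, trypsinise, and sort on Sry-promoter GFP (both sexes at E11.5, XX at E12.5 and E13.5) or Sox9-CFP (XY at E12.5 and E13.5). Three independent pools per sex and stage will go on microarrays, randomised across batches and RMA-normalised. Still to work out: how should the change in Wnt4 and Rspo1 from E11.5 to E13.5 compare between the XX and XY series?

Let's draw both series from a shared starting point. At E11.5, the supporting precursors of both sexes express Wnt4 and Rspo1, although XY cells may already be starting to reduce them. SRY and then SOX9 drive Sertoli differentiation and suppress this programme, while XX cells sustain it as they become pregranulosa cells.

Now we mark where the label changes, between E11.5 and E12.5 in XY. Could we be sorting a different population? Sry expression is transient, and the cells that express it go on to activate Sox9, so the switch follows the same lineage. In XX gonads, the Sry promoter reports the equivalent precursors without supplying SRY protein. The gates may capture somewhat different stages of maturity, but to manufacture a several-fold decline, most of the early signal would have to come from cells outside the Sertoli lineage. That is unlikely with these reporters.

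We should also consider the mesonephros, which expresses Wnt4 and could inflate the signal. Dissection followed by sorting should leave too little to matter, and a few percent carryover would mainly blunt the apparent XY decline.

So we expect Wnt4 and Rspo1 to stay high or rise in XX cells and to fall markedly in XY cells, with a clear gap by E12.5 that persists or widens at E13.5. Much of the divergence should come from XY repression. Array background and RMA may compress its size, but the direction should be clear.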